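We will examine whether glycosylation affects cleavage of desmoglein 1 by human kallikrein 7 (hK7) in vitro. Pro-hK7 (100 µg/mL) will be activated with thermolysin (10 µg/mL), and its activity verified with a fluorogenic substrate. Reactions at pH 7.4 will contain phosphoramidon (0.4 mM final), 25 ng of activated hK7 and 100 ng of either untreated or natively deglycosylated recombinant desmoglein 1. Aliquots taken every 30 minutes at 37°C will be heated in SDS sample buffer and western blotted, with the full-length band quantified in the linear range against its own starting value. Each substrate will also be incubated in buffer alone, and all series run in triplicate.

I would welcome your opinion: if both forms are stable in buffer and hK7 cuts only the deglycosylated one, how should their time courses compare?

The one thing your buffer controls cannot reveal is cleavage by thermolysin carried over with the hK7. Each reaction will receive about 2.5 ng, which could matter if uninhibited. However, phosphoramidon inhibits thermolysin with a Ki of roughly tens of nanomolar near neutral pH, so 0.4 mM is about ten thousand times higher and in vast excess over the enzyme. That leaves the equivalent of less than a picogram active, against 25 ng of hK7. Thermolysin would need to be tens of thousands of times more efficient on desmoglein to compete, which is implausible. Phosphoramidon will not inhibit hK7, a serine protease.

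Deglycosylation will also shift the band and may alter antibody binding, but normalising each form to its own starting value handles that.

I would therefore expect the untreated full-length band to stay near 100%, like both buffer controls, while the deglycosylated band declines progressively, perhaps roughly exponentially. Smaller fragments may appear if they retain the epitope and resist further cutting. The rate cannot be predicted from these details, but the divergence would support the conclusion that glycans protect recombinant desmoglein 1 from hK7 under these conditions.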